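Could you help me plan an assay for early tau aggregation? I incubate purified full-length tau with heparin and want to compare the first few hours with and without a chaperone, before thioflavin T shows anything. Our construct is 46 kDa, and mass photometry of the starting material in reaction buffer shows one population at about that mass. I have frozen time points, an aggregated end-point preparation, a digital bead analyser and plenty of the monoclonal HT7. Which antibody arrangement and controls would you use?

The usual first choice is HT7 on the beads and biotinylated HT7 as detector, and that is what I would use. This arrangement misleads when a protein's normal form repeats the epitope, as in p53 dimers and tetramers, where a detector for an unfolding-exposed site is preferable. Your starting tau has the mass of one chain, so it offers no second site until it assembles.

1. Coat the beads and biotinylate the detector. Include diluent blanks, untreated tau, heparin alone and chaperone alone. Use the end-point preparation as your positive control.

2. Dilute all time points to the same total tau concentration. Find a range where signal falls in proportion to dilution, since plentiful monomer can occupy capture sites.

3. Begin with a 30-minute capture at 30°C, followed by ten minutes in 0.3 µg/mL detector and ten minutes in 150 pM streptavidin-β-galactosidase. Wash after each incubation. Refine the concentrations for signal-to-blank ratio and dynamic range.

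4. Make a reproducible calibrator by attaching PEG-spaced HT7 epitope peptide to 15 nm carboxylated silica particles with EDC and sulfo-NHS. Your end-point aggregates are too variable for this job. Use a four-parameter logistic fit weighted by 1/y², and convert the blank mean plus 2.5 standard deviations into a detection limit.

5. Add chaperone to finished aggregates just before measuring them. A drop in signal would suggest that it obstructs antibody binding, which you could otherwise mistake for slower aggregation.

6. Measure independent reactions with and without chaperone on the same plates, and plot particle equivalents against time.

7. Confirm selected time points by HT7 pull-down and super-resolution imaging, comparing cluster sizes with denatured monomer.

With those controls in order, you can read a rise above untreated tau as the formation of assemblies containing at least two chains.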